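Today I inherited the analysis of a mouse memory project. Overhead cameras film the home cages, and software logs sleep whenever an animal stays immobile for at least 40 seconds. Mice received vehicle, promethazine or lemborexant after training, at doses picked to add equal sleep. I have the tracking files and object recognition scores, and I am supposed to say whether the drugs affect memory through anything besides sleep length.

My first worry is that we have only matched immobility. Promethazine is a sedating antihistamine, and a drowsy mouse can easily sit awake for 40 seconds. The camera may therefore flatter one drug more than the other, and vehicle animals cannot reveal by how much. Unequal sleep could be hiding behind equal readings.

I will request EEG/EMG with simultaneous video in a subset, covering vehicle and both drugs at our doses and time of day, in balanced order with washouts. From hourly wake, NREM and REM scores, I will find the video minus EEG error for each treatment in each lighting phase. Each real gain is then the video gain minus the amount by which that drug's error exceeds the vehicle error. I know of no dependable figure for our cameras, so this has to be measured.

I will call the doses matched only if the confidence intervals for the between-drug differences in EEG total and NREM sleep exclude any important fraction of the gain. Failing that, we need doses chosen by EEG, and sleep length stays on my list of explanations.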